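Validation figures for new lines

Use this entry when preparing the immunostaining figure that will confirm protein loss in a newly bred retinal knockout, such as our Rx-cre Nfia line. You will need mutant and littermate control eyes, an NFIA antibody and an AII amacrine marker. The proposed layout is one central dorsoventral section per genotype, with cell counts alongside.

1. Mark nasal at collection. Rx-cre abolishes NFIA across large nasal areas, which central dorsoventral sections miss, and leaves scattered positive cells elsewhere.
2. Co-stain wholemounts for NFIA and AII cells, because survivors in partly depleted regions retain the protein.
3. Compare nasal, dorsal and ventral double-positive densities, each divided by its regional control value, since the bias is known from only one colony.
4. If nasal is lowest, try separate counts in NFIA-free nasal fields against position-matched controls. Their advantage over pooling is unproven.
5. Show all three regions, labeled, so that readers see how complete deletion is in each.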